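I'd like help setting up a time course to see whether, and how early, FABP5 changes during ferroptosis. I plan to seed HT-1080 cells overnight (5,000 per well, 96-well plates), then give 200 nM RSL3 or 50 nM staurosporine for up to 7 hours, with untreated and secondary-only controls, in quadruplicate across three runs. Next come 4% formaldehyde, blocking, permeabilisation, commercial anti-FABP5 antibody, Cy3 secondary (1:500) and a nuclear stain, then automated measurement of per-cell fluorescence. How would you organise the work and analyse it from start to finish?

I'll start with the competing clocks. RSL3 at 200 nM in 100 µl supplies 20 pmol, roughly a billion molecules per cell, so it should comfortably exceed GPX4. I'd expect lipid oxidation within roughly one to two hours and rupture over the following several. New protein also takes hours to accumulate, so early sampling matters. By seven hours, detachment and leakage of this soluble 15 kDa protein could distort the average, making cell counts and membrane integrity essential context. Staurosporine at 50 nM may act more slowly, so I'd confirm apoptosis with cleaved caspase-3.

Shape also matters: halving a cell's footprint can roughly double its mean brightness without adding protein. Integrated intensity largely removes that effect.

Could the antibody be reporting something else? Secondary-only wells cannot tell me, but an off-target protein would need to contribute substantial signal and either change with treatment or swamp FABP5. I have no particular reason to expect that, so one knockdown check, including RSL3-treated cells, is proportionate.

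I'd go ahead, dosing in reverse order for 7, 5, 4, 3, 2, 1 and 0.5 hours and fixing everything together. I'd include matched DMSO and RSL3 plus 1 µM ferrostatin-1, with controls on every plate and buffer in the edge wells. After adding a fixable dead-cell dye, I'd fix for 15 minutes, stain identically with gentle washes, add a whole-cell stain, and image at fixed, unsaturated exposures. I'd then measure background-subtracted integrated Cy3, area and nuclear-to-cytoplasmic ratio, separating intact from permeable cells. Well medians would be normalised to vehicle and averaged within each run, then tested for treatment and time effects with run as a block. I'd call onset the earliest sustained change in intact cells that ferrostatin prevents, comparing it with staurosporine at similar levels of death.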